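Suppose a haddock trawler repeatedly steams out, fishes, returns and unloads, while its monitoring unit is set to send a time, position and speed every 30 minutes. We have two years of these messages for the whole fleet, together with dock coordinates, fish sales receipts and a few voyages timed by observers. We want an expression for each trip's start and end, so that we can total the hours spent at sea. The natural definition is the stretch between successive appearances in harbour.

An appearance in harbour requires both a visit and a transmission. Units fall silent even where reporting is compulsory, so visits go unseen and neighbouring trips fuse.

Let a silence run from t1 to t2, beginning d1 miles from a port and ending d2 miles from it. At transit speed v, a visit requires (d1 + d2)/v of travel. What remains is

spare time = (t2 − t1) − (d1 + d2)/v.

If the vessel was inbound before, is outbound after, and has enough spare time for a stop, split the track. Near exposed ports, also check speed to exclude passing vessels. Corroborate the call with a receipt matching the vessel, dates and fishing area, rejecting unreachable ports.

The same travel times give

arrival = t1 + d1/v, and departure = t2 − d2/v.

With a ten-hour silence, distances of 4 and 8 miles, and a speed of 8 knots, 8.5 hours remain. Cutting at the midpoint would count all of them as sea time.

For distant boundaries, use mean travel times from unbroken tracks, by port and direction. No threshold is universal, so tune each port against the observed voyages.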